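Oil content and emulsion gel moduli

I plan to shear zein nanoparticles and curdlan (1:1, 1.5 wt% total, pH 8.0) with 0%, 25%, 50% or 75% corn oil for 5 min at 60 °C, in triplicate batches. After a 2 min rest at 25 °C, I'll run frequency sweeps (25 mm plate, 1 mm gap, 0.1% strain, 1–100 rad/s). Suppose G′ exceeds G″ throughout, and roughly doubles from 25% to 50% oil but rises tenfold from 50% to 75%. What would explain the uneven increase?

I first wonder whether the measurement could damage the softer gels and exaggerate the contrast. Gels and concentrated emulsions like these usually stay linear up to strains of roughly 1%, so 0.1% is gentle. Distorting a ratio fivefold would take extensive yielding, which is implausible at that strain.

Next I consider what the 1.5 wt% refers to. If it is fixed in the aqueous phase, the matrix is comparable throughout. If it is fixed in the whole emulsion, the aqueous concentration climbs from about 2% to 3% to 6%, stiffening the matrix itself. Yet even if that caused the entire first doubling, the same power law would give only roughly threefold for the second step. It could contribute, but would leave much of the jump unexplained.

That brings me to packing. At 25% and 50% oil, the zein-coated droplets sit below random close packing, about 64% by volume. They act as fillers in a weak curdlan and zein network, reinforcing it modestly. At 75%, they press against their neighbours and flatten, so shearing the sample means deforming droplets and stretching their particle-laden interfaces.

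The likeliest explanation is therefore a change from a droplet-filled gel to a jammed, high internal phase emulsion somewhere between 50% and 75% oil. The continuous network keeps G′ above G″ at lower oil contents, while the packed droplets, with curdlan and zein confined between them, produce the steep final rise.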